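When several things feed one number, whichever gets the credit looks too big. Chemists estimate amide hydrogen bonding from the fading of an infrared band. In certain light-oxidized amides, radicals also weaken that band, probably by associating with neutral neighbors, so bonding is overestimated.

Anatomists score brain-alignment software against landmarks placed by an expert. The mismatch includes the expert's own misplacements, so good software can look poor until simulated sections with known positions separate the two errors.

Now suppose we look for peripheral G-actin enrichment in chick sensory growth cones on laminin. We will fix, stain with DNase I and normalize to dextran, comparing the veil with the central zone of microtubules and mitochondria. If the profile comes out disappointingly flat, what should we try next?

We too are crediting a shared signal to one source. Our radicals, or our fallible expert, are filament pointed ends and mitochondria, both of which bind DNase I. In Aplysia their residue is greatest centrally, probably concealing some peripheral enrichment. In chick we can only suspect that.

So extract living sister cultures for 3–5 minutes with 1% Triton in stabilizing buffer containing phalloidin and taxol, at chick osmolarity. Wash, fix and stain identically. Divide extracted by fixed-first DNase I intensity in each region. If extra binding is hiding a gradient, that fraction should be higher centrally.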